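Read hastily, sick flies after both RNA interference and somatic CRISPR prove that a gene is needed. But flies inheriting a complete deletion may be fine. The treatments possibly cause unrelated damage that looks the same, because sickness is so easily produced.

A yeast mutant can mislead similarly. It bursts, succumbs to a wall-targeting drug and signals wall stress, yet its wall is fortified. Trapped glycerol, probably acting through pressure, explains all three signs. In both examples, the observations converge on a consequence that cannot distinguish between causes.

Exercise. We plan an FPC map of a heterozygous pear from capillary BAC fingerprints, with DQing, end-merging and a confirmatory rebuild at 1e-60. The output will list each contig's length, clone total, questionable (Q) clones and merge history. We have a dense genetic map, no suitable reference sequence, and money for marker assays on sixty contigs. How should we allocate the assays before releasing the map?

Solution. Notice that construction and confirmation rest on the same signal. Anything that imitates it will be approved at every stage. Matching bands, like sickness or wall stress, can have the wrong origin, possibly repeats or duplications. Spending only on weak merges and contigs that break could therefore leave the strongest false joins untested.

In grapevine, chimeras can arise in the initial build, withstand stricter cutoffs and remain Q-rich after DQing. The evidence is thin and other labs' results are mixed, so in pear this is a suspicion to test.

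Rank contigs by Q fraction, prioritising those above about 20% or twice the map's average. A reasonable allocation is forty of these, fifteen random low-Q contigs and five late merges. Assay mapped single-copy markers on several clones from each part, calling a chimera when at least two clones anchor to each of two chromosomes. Compare the high-Q and random groups, and widen the search if they prove similarly affected.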